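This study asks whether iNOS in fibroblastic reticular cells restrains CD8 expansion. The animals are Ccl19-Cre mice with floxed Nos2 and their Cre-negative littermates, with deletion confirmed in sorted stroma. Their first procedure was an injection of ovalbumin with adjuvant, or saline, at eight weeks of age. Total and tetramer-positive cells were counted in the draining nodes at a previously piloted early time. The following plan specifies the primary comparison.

We will compare log tetramer-positive counts between immunized genotypes with Welch's t test, reporting the geometric mean ratio and its 95% confidence interval. Failed lymphocyte trapping can reverse such a comparison when iNOS-deficient hosts have been irradiated to make marrow chimeras. These mice acquired their deletion by breeding and were never irradiated, so that concern does not apply and no transplantation controls are needed. Total cellularity and saline backgrounds will be reported as usual. Higher specific counts in Cre-positive mice will support a restraining role for iNOS in the targeted stroma.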